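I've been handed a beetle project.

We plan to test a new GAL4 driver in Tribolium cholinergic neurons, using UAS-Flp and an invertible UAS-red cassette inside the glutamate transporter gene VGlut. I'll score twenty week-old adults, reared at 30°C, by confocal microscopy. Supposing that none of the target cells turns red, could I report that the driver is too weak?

My evidence would be one missing signal with several prerequisites, and failing any of them looks like inactivity. T cells that kill tumours can similarly flunk a proliferation screen, possibly because dividing takes extra stimulation. My extra prerequisite may be an active VGlut locus, unlikely in these neurons, so I could condemn a strong driver.

In Drosophila, VGlut FlpStop reporters stay dark in cholinergic Mi1 cells despite GAL4 and Flp, probably silenced with their host. I can only suspect that in beetles. I'll check VGlut expression in my targets, try the cassette with a broad driver, and try my driver and UAS-Flp on a Flp-dependent reporter known to work in those cells. If both label, I'll attribute the darkness to this pairing of locus and cell.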